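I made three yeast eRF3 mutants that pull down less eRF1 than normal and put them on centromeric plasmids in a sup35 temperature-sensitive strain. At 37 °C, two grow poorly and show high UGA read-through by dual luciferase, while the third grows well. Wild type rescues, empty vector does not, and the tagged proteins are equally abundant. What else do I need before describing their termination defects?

Retest all three with the host's eRF3 gone. Heat-inactivated eRF3 may linger and hold eRF1. Wild type displaces it, but weak binders lose out and look worse than they are, even at equal expression. Include your healthy mutant, because a resident protein that assembles with itself can also hide defects.

1. Put chromosomal SUP35 under a doxycycline-repressible promoter and introduce the same plasmids. If possible, add a partly defective mutant with normal binding, which should score alike in both hosts.
2. Add doxycycline and confirm depletion on a blot that separates tagged from untagged eRF3.
3. Score growth at 30 °C and 37 °C.
4. Remeasure percent read-through as 100 × (firefly/Renilla for UGA)/(firefly/Renilla for a sense codon).
5. Compare hosts at 37 °C. Recovery confined to weak binders suggests competition, which you can test by re-expressing the temperature-sensitive protein. Defects that remain belong to the mutants.

Findings differ between labs, so let this comparison decide. Meanwhile, write that two mutants complement poorly in this background, possibly through competition.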